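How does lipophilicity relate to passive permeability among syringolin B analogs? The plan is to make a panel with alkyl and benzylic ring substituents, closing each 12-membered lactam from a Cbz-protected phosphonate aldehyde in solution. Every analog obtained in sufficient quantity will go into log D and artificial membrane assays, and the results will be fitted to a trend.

An analog reaches the plot only if n × y × f exceeds the amount the assays need. Here n is the amount of precursor, y is the closure yield and f is the fraction surviving later steps. At a fixed scale, poor closure removes points and may narrow the lipophilicity range.

Unmodified precursors give y of roughly 0.2–0.6, depending on the side chain. Placing 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen brings y to about 0.8–0.9 for several alkyl and benzylic groups, making supply both larger and more even. It does not follow that either amide will do. Dmb on the one next to the aldehyde abolishes closure for the phenylalaninol-derived member, and possibly others.

The group therefore belongs in the common lysine fragment. Reductively aminate α-Cbz-lysine with 2,4-dimethoxybenzaldehyde and NaBH₃CN, phosphonoacetylate it, and then split the batch for amino alcohol coupling, oxidation and olefination.

Retained Dmb would itself alter lipophilicity and remove a hydrogen-bond donor. Build the whole panel through ε-Dmb, then cleave it and Cbz with TFA/thioanisole before finishing the analogs for assay.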